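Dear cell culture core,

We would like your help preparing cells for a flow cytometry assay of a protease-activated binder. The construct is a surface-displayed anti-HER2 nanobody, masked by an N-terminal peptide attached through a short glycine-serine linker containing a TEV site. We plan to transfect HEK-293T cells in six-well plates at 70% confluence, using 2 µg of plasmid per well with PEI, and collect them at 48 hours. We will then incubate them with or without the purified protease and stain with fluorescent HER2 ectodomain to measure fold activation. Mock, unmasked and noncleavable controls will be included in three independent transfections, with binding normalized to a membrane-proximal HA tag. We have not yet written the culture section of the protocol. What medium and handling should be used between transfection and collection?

Your construct will sit on the cell surface in medium for much of the 48 hours, so my first concern is whether some of it could lose its mask before you add protease. That would raise the untreated signal and shrink the fold activation. Serum does contain proteases, but it is also rich in inhibitors, and a short glycine-serine linker with the usual TEV sequence offers no lysine or arginine for enzymes such as plasmin or thrombin. I would not expect TEV-like activity from either serum or these cells, and your noncleavable control should expose unexpected cutting at that site. I see no reason to accept the poorer health and expression that withdrawing serum could bring.

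Collection is more of a risk. Trypsin could cut the mask, nanobody or stalk wherever a basic residue is exposed, while the HA tag has no trypsin site and sits close to the membrane. You could end up with intact molecules, unmasked ones and stubs that bind nothing, all counted as HA positive. Normalization would not repair that, and the noncleavable construct would be just as vulnerable. Fortunately, 293T cells come off easily without enzymes.

That loose attachment also means rough washing can lose cells, and PEI toxicity may fall hardest on those that took up the most plasmid. However, your treated and untreated samples can come from the same suspension, so such losses should affect both equally. Dead cells matter more, because they bind staining reagents nonspecifically and can expose HA on protein that never reached the surface. Starting at 70% confluence will give crowded wells by collection, but fresh medium should carry them through.

I am confident that ordinary culture will serve you well. Use high-glucose DMEM with glutamine and 10% FBS at 37°C in 5% CO2, and gently replace it with 2 to 3 mL of warm complete medium the morning after transfection. At 48 hours, rinse gently and lift the cells with about 2 mM EDTA in calcium- and magnesium-free PBS, avoiding trypsin and other enzymatic detachment reagents. Wash into assay buffer, split each suspension for incubation with or without TEV, and include a viability dye in the final stain.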